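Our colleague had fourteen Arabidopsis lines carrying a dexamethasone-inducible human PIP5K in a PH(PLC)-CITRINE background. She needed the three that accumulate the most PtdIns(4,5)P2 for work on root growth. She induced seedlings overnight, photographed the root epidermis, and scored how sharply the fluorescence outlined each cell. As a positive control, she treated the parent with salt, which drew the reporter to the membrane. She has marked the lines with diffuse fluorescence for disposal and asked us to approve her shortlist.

PH(PLC)-CITRINE can stay in the cytosol of Arabidopsis root cells even when an induced kinase has raised PtdIns(4,5)P2 massively. Her disposal pile could therefore contain her best lines. The reason is unsettled: native proteins may outcompete the reporter, or the lipid may turn over too quickly. Neither the salt control nor plentiful free reporter shows that it detects this kinase's product.

We recommend that she keep all fourteen and let lipid measurements decide.

1. Prepare induced and mock samples of every line and the parent, each with at least three replicates of three seedlings about six days old.
2. Give each sample 10 µCi of ³²P-orthophosphate for about 20 hours. Extract the lipids, run thin-layer chromatography, and quantify by phosphorimaging. A collaborator or phosphoinositide mass spectrometry can replace local isotope work.
3. Divide the PtdInsP2 and PtdInsP signals by total labeled phospholipid. Calculate induced/mock changes for both fractions and for PtdInsP2/PtdInsP.
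4. Retain lines in which PtdInsP2 and the ratio climb reproducibly beyond the parent's response, with mock levels like the parent's. Twofold is an unvalidated starting cutoff to adjust against replicate scatter. Take the strongest three.
5. Vary dose and time, checking that product rises as substrate falls. Use the shortest adequate induction, because roots can develop defects within 12 hours.

Her microscope can still supply supporting evidence. She can introduce the PtdIns4P reporter PH(FAPP1) in another color and look for a lower membrane/cytosol ratio after induction. That indicates substrate consumption, although it is not calibrated for ranking. She should avoid using brefeldin A to bring out faint recruitment, since it disturbs trafficking and phosphatase localization.

Her report should note that standard chromatography leaves isomers unresolved, that whole seedlings dilute local changes, and that growth effects could also reflect lost PtdIns4P.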